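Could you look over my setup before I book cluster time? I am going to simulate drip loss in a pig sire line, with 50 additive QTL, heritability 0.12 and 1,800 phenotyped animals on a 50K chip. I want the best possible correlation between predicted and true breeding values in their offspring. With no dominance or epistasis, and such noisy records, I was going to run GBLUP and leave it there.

Add a tuned random forest. In simulated pigs with about 50 QTL it predicts better than GBLUP even when every effect is additive, and a small, noisy reference set like yours widens its lead. GBLUP alone would cost you accuracy.

Tune the markers tried per split and the leaf size on one spare replicate. Then fit both models to the same remaining replicates and correlate their offspring predictions with the true values. Average the within-replicate differences, attach a standard error, and use the forest if its gain exceeds sampling error.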